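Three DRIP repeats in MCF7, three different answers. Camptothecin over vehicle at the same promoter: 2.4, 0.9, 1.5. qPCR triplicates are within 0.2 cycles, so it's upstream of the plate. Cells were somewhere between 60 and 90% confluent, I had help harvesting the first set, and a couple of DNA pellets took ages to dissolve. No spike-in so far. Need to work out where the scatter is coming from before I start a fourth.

My best bet is harvest timing, since the set I had help with responded most. Lysing before trapped Top1 reseals leaves nicks that probably let hybrids unwind during extraction, while long delays may let the response fade. Next come uneven DNA dissolution and digestion, then confluence and IP recovery.

First I'll compare raw percent input and each set's time from washout to lysis. Steady vehicle values with variable treated ones would suggest timing, while erratic input Cts would suggest the pellets. Then I'll check leftover DNA on a gel and repeat the highest and lowest pairs together, with duplicate IPs and a hybrid spike-in. If the ratios converge, it was the IP. Otherwise, it's the cultures or preps.

For round four, I'll seed for 70% confluence, stagger dosing, rinse and allow exactly 15 minutes in warm, drug-free medium for resealing. Then I'll lyse on the dish and dissolve pellets overnight without overdrying. An extra pair lysed immediately will show whether the wait helps. If scatter persists, I'll try 5, 10, 20 and 40 minutes of drug to find a steadier window.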